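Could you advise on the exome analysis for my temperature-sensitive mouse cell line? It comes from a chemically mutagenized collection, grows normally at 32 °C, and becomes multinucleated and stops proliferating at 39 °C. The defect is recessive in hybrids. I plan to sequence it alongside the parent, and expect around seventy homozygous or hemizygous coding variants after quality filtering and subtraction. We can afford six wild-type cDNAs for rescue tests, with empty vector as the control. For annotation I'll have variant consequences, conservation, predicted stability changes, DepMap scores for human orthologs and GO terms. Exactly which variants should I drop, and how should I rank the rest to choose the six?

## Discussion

The obvious filter would keep destabilizing missense changes in essential genes, since a thermolabile protein is the classic cause of temperature sensitivity. It would discard nonsense and frameshift alleles because they are broken at both temperatures. But do I know that the mutant protein is what responds to heat? A cell completely lacking a cytokinesis factor might divide adequately at 32 °C using a paralog or parallel pathway, then fail at 39 °C when that backup becomes insufficient. That would also be recessive and rescued by cDNA.

So truncations have to stay. DepMap could hide the same gene, because it measures fitness in human cancer lines near 37 °C, where something needed only under heat stress may look dispensable. Stability predictions say nothing useful about a null and can miss disrupted binding surfaces.

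My most specific evidence is the multinucleation, which points to failed cytokinesis or mitosis. Among seventy variants, probably only a handful affect that machinery. Overlooking a heterozygous cause worries me less, given the hybrid result.

I would therefore drop only synonymous variants with no predicted splice effect and calls that the reads show to be artifacts or present in the parent. The first tier would be genes with GO terms for cytokinesis, the contractile ring, actin or Rho regulation, the central spindle or abscission, carrying either a likely null or a conserved missense or in-frame change. The second would be similarly damaging variants in other mitotic or membrane trafficking genes, and the third everything else. Within tiers, I would put nonsense, frameshift and canonical splice variants alongside conserved, destabilizing substitutions at the top, then order by conservation, using DepMap only to break ties between missense candidates.

I cannot tell which allele class is responsible, but a null is plausible enough that excluding it risks losing the answer. Take the top six genes, including truncated and nonessential ones, and score rescue of both growth and nuclear number at 39 °C.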